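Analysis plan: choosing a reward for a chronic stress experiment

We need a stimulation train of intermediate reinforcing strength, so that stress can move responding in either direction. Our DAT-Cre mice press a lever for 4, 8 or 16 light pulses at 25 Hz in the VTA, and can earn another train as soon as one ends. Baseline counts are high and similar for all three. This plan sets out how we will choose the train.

We will recalibrate before choosing. Continuously available trains can all drive mice to their top pressing speed, which would conceal both the intermediate train and a later stress effect.

1. With training cues removed, we will lock out reward for 1 s after train offset. Weak trains should lose their hold across this gap.
2. Each session will test one train in 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. Final recovery will argue against fatigue.
3. We will square-root transform presses from each block's last five minutes and test the within-mouse interaction of train and lockout, repeating this without presses made during stimulation.
4. We will select a train and lockout giving rates well between baseline and extinction.

Evidence for 1 s is limited and labs differ: 3 s can suppress mice, whereas gradually trained rats can tolerate 20 s. We will lengthen the wait slightly if all trains stay high and shorten it if all collapse. We will also pilot 5–10 presses per reward. Ratios can extinguish responding, but can separate frequencies in rats, which may not extend to durations.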